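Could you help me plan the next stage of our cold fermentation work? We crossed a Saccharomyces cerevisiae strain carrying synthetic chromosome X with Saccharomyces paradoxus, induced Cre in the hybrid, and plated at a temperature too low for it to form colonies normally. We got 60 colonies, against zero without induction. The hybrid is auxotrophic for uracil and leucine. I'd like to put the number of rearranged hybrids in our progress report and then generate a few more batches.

I would measure that number before reporting it. Your zero shows that the treatment was needed, but the induced culture has its own background, because cells that dodge recombination also dodge its costs. Most of your 60 could be unrearranged. Experience here is limited and comes from haploids, so your hybrid may differ.

First, pick isolates at random and amplify across the loxPsym sites. Sequence a handful that look unchanged, checking coverage and split reads on the synthetic chromosome. Take the PCR-positive proportion, p, and add (1 − p)q, where q is the proportion of sequenced negatives with a rearrangement. Include the raw counts and uncertainty, and list untested hybrids as candidates.

Second, change the selection before making more batches. Integrate a promoter and start codon followed by an invertible segment, bounded by opposed wild-type loxP sites, with URA3 and LEU2 pointing toward each other and lacking start codons. Begin in the Ura+ orientation. Pick an induction time that balances switching against survival, then incubate in the cold on leucine-free plates. Survivors will carry a record of Cre activity. Genotype a sample to confirm the enrichment.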